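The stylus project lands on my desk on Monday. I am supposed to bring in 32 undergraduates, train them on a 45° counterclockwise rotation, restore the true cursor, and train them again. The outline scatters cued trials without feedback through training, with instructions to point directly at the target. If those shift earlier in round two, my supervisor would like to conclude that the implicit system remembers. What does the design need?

Probes mixed among aimed reaches can shift earlier on relearning even when the eventual aftereffect is smaller. The case for that early shift is marginal and comes from looking back at data, but I won't hang our conclusion on those trials.

I'll use a 15° clamp, telling everyone to disregard the cursor and point straight. Each round gets 100 cycles of four targets, then 10 cycles without feedback. Cycles 3–7 give me early learning, the last ten give its extent, and the first no-feedback cycle gives the aftereffect. I expect that to drop by around 3–5°.

Between rounds I need 60 washout cycles: a reversed clamp until median direction stays within 5° of the target for six cycles, then at least 30 with the true cursor.

That true-cursor practice itself dampens adaptation, so a drop wouldn't establish an effect of earlier learning either. I'll assign 16 students to both rounds and 16 to matched true-cursor practice before a single round, keep their pauses equal, and compare the groups' final rounds.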